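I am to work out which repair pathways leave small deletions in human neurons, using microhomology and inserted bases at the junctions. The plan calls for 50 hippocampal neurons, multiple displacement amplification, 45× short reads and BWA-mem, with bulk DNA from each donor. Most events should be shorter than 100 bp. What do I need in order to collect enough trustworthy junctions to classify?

Chimeras have junctions too, so I need linkage to a neighboring heterozygous SNP. Demanding perfect agreement, though, discards roughly three in ten phaseable germline deletions. Whether somatic ones suffer equally is open. I should compare germline recovery in a few neurons, accepting zero and then one reference-looking read on the deleted haplotype, with no deletion reads on its partner. Accepting one saves about half the misses but lets in more artifacts.

Each cell therefore needs cleaning. I'll remove candidates whose phaseable support is over 40% inverted, or whose enclosed germline heterozygous SNPs average above 10% minor-allele reads. Then I'll model candidates per phaseable position at each read count, starting at two, as a true constant plus exponentially falling errors. My cutoff will be the smallest giving under 10% estimated false discoveries. Cells without falling rates and a converged fit go.

Why would a real deletion show a contradictory read? The cause isn't known. Misplaced or wrongly clipped deletion reads might resemble reference, or template switches or base errors might give reference reads the wrong SNP allele.

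The remedy works either way, so I'll use it if germline recovery rises substantially.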